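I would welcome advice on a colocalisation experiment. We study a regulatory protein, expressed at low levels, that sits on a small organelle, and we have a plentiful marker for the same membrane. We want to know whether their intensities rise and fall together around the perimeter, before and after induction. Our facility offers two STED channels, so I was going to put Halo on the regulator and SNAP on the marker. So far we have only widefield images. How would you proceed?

Choose the tag and imaging mode separately for each protein. The marker should get Halo, which tends to label more densely than SNAP, and be imaged by STED with a permeable dye. The regulator should get GFP and be imaged confocally.

In STED, a rare, partly labelled protein breaks into specks whose positions largely reflect chance. Observed r ≈ true r × √(q1 × q2), where each q is the real fraction of that channel's profile variance. Induction can therefore raise r merely by improving the signal.

Start with uninduced cells. The case for GFP comes from image quality, without a measured bias, so compare it with a separate Halo-tagged regulator, which also confirms location. Use dual STED only if both profiles prove densely labelled and reproducible.

Acquire GFP first, verify alignment, and calculate Pearson's r along each STED-traced perimeter. Present the values with regulator brightness and circularly shifted controls. Match growth time and organelle size, and compare contacts with exposed membrane. You will be measuring co-distribution at confocal resolution, about 250 nm.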